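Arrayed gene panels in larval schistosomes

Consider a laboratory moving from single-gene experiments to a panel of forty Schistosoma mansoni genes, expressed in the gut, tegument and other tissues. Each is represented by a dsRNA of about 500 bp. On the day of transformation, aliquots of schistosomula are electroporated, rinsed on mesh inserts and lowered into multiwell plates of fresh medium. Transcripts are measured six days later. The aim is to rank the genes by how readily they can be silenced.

Knockdown in newly transformed schistosomula mostly reflects the long dsRNA that stays in their medium. The likely reason is ingestion, which begins very soon after transformation. A pulse followed by rinsing lowers gut transcripts by 15% or less and tegument transcripts by roughly half, while continuous exposure without a pulse lowers both by more than 75%. The panel described would therefore make readily silenced gut genes look resistant. It should be run as follows.

1. Omit the pulse and rinse. Give each well about 400 worms in 1 ml containing 30 µg/ml dsRNA, and leave it there for six days. This step matters most. Extra dsRNA is unlikely to help, and toxicity makes 90 µg/ml the ceiling.
2. Culture in Basch Medium 169 with 5% serum, since most worms die within a week in RPMI.
3. Pilot every gene. Outside the gut and tegument, allow for only 40–75% knockdown. Before adopting a published figure, establish whether the cuvette contents went into the culture.
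4. If a pulse seems necessary, compare four treatments: soak only, pulse then soak, pulse then wash, and pulse before dsRNA is added. Each needs an irrelevant-dsRNA control. The washed treatment estimates the pulse's own contribution.
5. Convert the pilot's fractional knockdown k to cycles with d = −log2(1 − k). About 8(s/d)² + 2 independent batches give 80% power at two-sided 5% significance, where s is the standard deviation of paired ΔCt differences. Improve weak delivery before increasing replication.
6. Amplify a region outside the dsRNA, as template DNA can survive DNase and mask silencing. Assay untargeted transcripts and protein activity, because silenced worms may look normal.

The evidence covers few genes and one pulse setting, findings elsewhere are mixed, and neither the gut route nor the tissue pattern is proven. Confirm the pattern locally with step 4, and repeat that check for siRNA, older worms or settings other than 125 V for 20 ms.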